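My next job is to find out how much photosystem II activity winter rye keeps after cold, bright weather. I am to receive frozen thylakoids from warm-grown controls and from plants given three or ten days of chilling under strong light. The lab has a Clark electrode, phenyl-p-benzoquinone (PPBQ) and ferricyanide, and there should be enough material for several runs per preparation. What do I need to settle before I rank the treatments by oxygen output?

Each trace will come from whatever oxygen the membranes make, minus whatever they consume. Freeze-thawed conifer thylakoids can consume oxygen in the light even with acceptors present, sometimes enough to make working photosystem II look dead. I don't know that rye does this, but cold-stressed material warrants a check. Otherwise I could mistake extra uptake for lost activity, and a dark baseline would not reveal the error.

Nitrogen purging has an established benefit in Scots pine, which I can't assume for rye. I will therefore run paired air and purged aliquots, with a few repeats, for all three treatments. Checking only the control could miss a problem confined to the ten-day plants.

1. For each run, I will use 500 µL of thylakoid storage buffer with 250 µM PPBQ and 500 µM ferricyanide at 10–12 °C. Both members of a pair get the acceptors.
2. I will leave one air-saturated and bubble nitrogen through the other until its signal is zero.
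3. I will add thylakoids containing 50 µg of chlorophyll. For the purged run, a workable way to remove the oxygen this introduces is to keep bubbling for 8–10 seconds, until zero returns.
4. With the gas off and the chamber sealed, I will illuminate for 60 seconds at 800 µmol photons m⁻² s⁻¹.
5. I will record net yields, because evolved oxygen could feed uptake even after purging. For rates, I will look for bending and first try a drift-corrected slope from an early straight section.
6. I will overlay the oxygen changes within each pair. An air trace that is lower, turns downward or goes negative indicates that oxygen is interfering.

If the pairs match in every treatment, I will keep using air. If they differ in even one, I will purge every sample, controls included, and rank the treatments on those net values.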